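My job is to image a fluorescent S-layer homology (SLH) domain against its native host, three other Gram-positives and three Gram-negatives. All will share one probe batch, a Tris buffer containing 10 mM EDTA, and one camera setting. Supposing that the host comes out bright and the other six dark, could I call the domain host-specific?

The usual worry would be dead probe, but a bright host from the same batch would dispose of that.

What bothers me more is that every cell meets an extracting agent. Extraction seldom stops at its target, and a sturdy control can survive what a fragile association can't. When EDTA is used to pull part of ATP synthase off cyanobacterial membranes, the loosely attached light-collecting antennae come off as well.

My host's ligand is presumably anchored to peptidoglycan. The others might offer ligands in lipopolysaccharide or S-layers, both of which EDTA disturbs. I could be crediting the domain with a specificity made by my buffer. Even E. coli, without the canonical ligand, can bind an SLH probe when untreated and go dark in EDTA, probably from surface stripping.

So I could only call those six unresolved. I'll split all seven cultures, stain with and without 10 mM EDTA for an hour at 37°C, and let untreated cells define native binding. A strain earns "no detectable binding" only if both halves are dark. If EDTA abolishes a signal, I'll also pretreat, wash and restore cations before staining, which should help separate ligand loss from a need for metal ions.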